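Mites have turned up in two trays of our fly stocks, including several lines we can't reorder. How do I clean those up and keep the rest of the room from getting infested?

Quarantine both trays outside the fly room today, standing them over soapy water. Bag and freeze anything replaceable before disposal.

For precious lines, pick 10 to 20 mite-free adults under the microscope, then transfer them to fresh food every two days, three or four times, keeping the last vials. Use dense plugs, and keep the originals isolated until the new cultures produce larvae. If mites persist, restart from brushed pupae or embryos dechorionated in 50% household bleach for two minutes and rinsed. Release lines after two clean generations.

Wash trays in hot water, and wipe shelves, pads and brushes with 70% ethanol. Discard other cultures older than four weeks, since mites build up there. Inspect neighboring trays weekly, especially around pupal cases, and always handle quarantined flies last.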